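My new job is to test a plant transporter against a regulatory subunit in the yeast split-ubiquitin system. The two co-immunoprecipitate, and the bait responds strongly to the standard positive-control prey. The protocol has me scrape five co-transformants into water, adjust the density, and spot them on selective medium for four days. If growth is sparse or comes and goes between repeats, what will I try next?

I'd ordinarily blame a bait that can't reach the membrane or signal, but its response to the control prey argues against that. What bothers me is taking a net reading from several contributors, since a net value near zero says little about any one of them. A receptor that both raises and lowers cAMP can look idle until its pathways are examined separately.

My contributors are colonies. I don't expect opposition, but an occasional responder could be outnumbered in one scrape and absent from the next, and I'd dismiss binding as noise. GAL4 two-hybrid interactions can appear in as few as 5–20% of colonies. Whether split-ubiquitin behaves that way, I don't know.

So before recloning, I'll patch 100 colonies one by one, alongside 100 for each negative control, and compare the fractions that activate the reporters. If I'm right, a minority should grow convincingly, above the control rate, and do so again from a second transformation. If none does, I'll write "not detected", with an upper bound near 3%.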